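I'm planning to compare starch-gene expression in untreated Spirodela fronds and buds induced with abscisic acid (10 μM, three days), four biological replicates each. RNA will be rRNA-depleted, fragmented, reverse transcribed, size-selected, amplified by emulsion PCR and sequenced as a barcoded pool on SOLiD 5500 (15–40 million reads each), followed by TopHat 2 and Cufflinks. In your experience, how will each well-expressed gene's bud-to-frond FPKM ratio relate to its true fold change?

Fragmentation, reverse transcription, size selection and emulsion PCR all favour some sequences over others, so could they distort your ratios? Each gene has the same sequence in buds and fronds, so those biases largely cancel when the libraries are prepared alike. With 15–40 million reads and four replicates, counting noise for well-expressed genes will be small beside biological variation. FPKM measures a share of the library, so use the usual geometric normalisation, with rRNA and organelle reads masked, to keep abundant transcripts from shifting the baseline. Each ratio should then closely track the true fold change in relative abundance, with a fourfold induction reading as roughly fourfold.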